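What if a control has already travelled most of the way to the experimental result? Cell clones taken through gene-editing selection, with the target gene left intact, can make far less of its protein than their parents. The reason is unknown. Comparing them with a knockout may then miss what the protein normally does.

More generally, a procedure shared by both groups can shrink the contrast that the experiment was built to measure.

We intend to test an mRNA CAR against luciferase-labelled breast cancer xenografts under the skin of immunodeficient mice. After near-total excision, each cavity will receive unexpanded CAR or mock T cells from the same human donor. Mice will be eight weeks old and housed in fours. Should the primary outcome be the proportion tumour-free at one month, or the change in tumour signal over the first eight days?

Here too, both groups undergo something that could deliver much of the result. Mock-treated mice resemble the depleted clones: they may have lost most of their tumour without any CAR. A late count would then undervalue the receptor. The resemblance is one of logic only, and whereas a gene editor can pick another clone, we must keep the donor-matched control.

With subcutaneous glioblastoma, unexpanded mock cells can clear some 80–100% of tumours after such surgery, leaving remission almost nothing to reveal. That estimate is rough, and breast tumours need their own check. Prefer the early measurement, as follows.

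1. Pilot each donor against saline, recording the duration of CAR expression and any onset of mock regression.
2. Consider about five days of expansion, which may reduce background cures here too.
3. Image after excision and every other day.
4. If the pilot supports it, prespecify change in log signal over days 2–8 as primary, keeping remission secondary.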